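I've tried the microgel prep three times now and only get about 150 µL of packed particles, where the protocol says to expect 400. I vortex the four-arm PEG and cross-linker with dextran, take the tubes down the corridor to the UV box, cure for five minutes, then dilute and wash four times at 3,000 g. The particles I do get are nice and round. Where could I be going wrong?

My best guess is that you're discarding particles in the first wash. Dextran solution is dense and viscous, and microgels are barely denser than water, so at 3,000 g many can stay suspended. Dilute the cured mixture at least tenfold in PBS, mix until no syrupy streaks remain, and spin for 10 to 15 minutes with gentle braking. Pipette off the supernatant and leave a little behind, since the top of the pellet is loose and nearly invisible.

The next suspect is the delay before curing. PEG droplets in dextran start merging as soon as vortexing stops, and PEG that separates out may cure as a skin or lump. A short walk probably costs little, but if tubes wait half an hour or more, the phases can separate enough to give a smaller, more concentrated pellet. To rule this out, take the vortexer to the UV box and get each tube straight under the light.

The third possibility is incomplete curing, which lets some PEG wash away even though the surviving particles look round. Cloudy emulsions scatter light, so use fresh cross-linker and initiator, and lay the tubes on their sides near the lamp or spread the mixture 1 to 2 mm deep in a dish.

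One prep should tell these apart. Before diluting, probe for gel at the surface and on the walls, which would point to the delay. Then save the first supernatant, dilute it another fivefold and spin it harder, at around 10,000 g if your tubes allow. A second pellet means wash losses. If you find neither, compare with a tube cured for twice as long. Cure a drop of plain precursor alongside too, since a runny drop implicates the reagents or lamp.

If all that checks out, you may have the right amount of polymer in a smaller pellet, because packed volume depends strongly on swelling and spin force. Let the particles swell overnight in PBS and match the protocol's final spin and PEG molecular weight. To settle it, freeze-dry a water-washed batch and compare its mass with the polymer you put in. If most is there, simply scale up about threefold.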